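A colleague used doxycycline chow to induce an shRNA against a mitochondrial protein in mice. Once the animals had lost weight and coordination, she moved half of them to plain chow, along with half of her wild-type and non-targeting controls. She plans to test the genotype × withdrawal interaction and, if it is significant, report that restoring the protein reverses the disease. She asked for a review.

Restore the protein while doxycycline continues. Randomize impaired mice to empty vector or an AAV carrying shRNA-resistant cDNA, dosed for near-normal expression without overloading the heart. Keep withdrawal as a comparison.

Doxycycline inhibits mitochondrial translation and may harm deficient mice while sparing healthy controls, so drug relief alone could produce her interaction. Improvement over empty vector on unchanged chow would support rescue by the protein.

Evidence for this sensitivity is thin and varies between labs. She should check it by giving doxycycline to mice made deficient another way.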